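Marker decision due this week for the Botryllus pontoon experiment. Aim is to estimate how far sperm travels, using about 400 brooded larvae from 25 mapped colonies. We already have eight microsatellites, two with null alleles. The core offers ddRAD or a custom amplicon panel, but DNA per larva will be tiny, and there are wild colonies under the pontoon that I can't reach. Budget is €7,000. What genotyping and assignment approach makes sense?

I'd choose the amplicon panel, which tolerates tiny inputs better than ddRAD and rejects false fathers better than your microsatellites.

1. Sequence the adults to select 150 to 200 variable loci, preferably microhaplotypes. Get a quote including discovery and primers.
2. Pilot 24 larvae in 15 µL proteinase K lysates, removing maternal tissue and running duplicates to estimate error.
3. Assign in COLONY with known mothers, allowing unsampled fathers.
4. Fit the dispersal curve with a background term for wild sperm, leaving unmatched larvae unassigned.

If the quote exceeds about €6,000, multiplex your six clean microsatellites with four to six more. Either way, genotype the adults first, since clonemates can't be distinguished as fathers.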